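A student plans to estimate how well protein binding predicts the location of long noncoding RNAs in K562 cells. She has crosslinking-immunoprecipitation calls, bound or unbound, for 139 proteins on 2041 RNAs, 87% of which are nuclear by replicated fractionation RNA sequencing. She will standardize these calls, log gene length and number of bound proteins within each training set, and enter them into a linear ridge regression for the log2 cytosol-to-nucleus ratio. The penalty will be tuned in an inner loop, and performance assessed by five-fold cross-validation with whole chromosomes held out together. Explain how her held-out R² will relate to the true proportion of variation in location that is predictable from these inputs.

Ridge regression works best when many predictors have modest, roughly additive effects, the response is continuous, and there are plenty of reasonably independent observations. Her data fit that description fairly well. The 87% nuclear share would complicate classification accuracy, but she is modelling the continuous ratio. Holding out chromosomes keeps overlapping loci together, and scaling and tuning within training sets prevent leakage.

One concern is that proteins act in combinations, which an additive model could miss. To change the picture, those combinations would have to be common and carry substantial signal that the individual calls do not. With binary, correlated calls, much of an effect requiring two proteins is already captured by their separate coefficients, and rare combinations contribute little total variance. I would expect a small loss, although its size isn't guaranteed. Boosted trees on the same folds would reveal any readily learnable excess.

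The other cost is estimating 141 coefficients from about 1,630 RNAs per training set. As a rough illustration, if the true linear R² were 0.30, unpenalised regression would lose about 0.06 on held-out data. Ridge should lose less, perhaps 0.02 to 0.05.

Her held-out R² should therefore be a sound, somewhat conservative estimate, probably a few points below the true predictable proportion. It is a lower bound in expectation, though sampling variation could put a particular estimate above it. She can proceed as planned and report it as the variance in measured log ratio that a linear model predicts from these inputs, including length and protein count.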